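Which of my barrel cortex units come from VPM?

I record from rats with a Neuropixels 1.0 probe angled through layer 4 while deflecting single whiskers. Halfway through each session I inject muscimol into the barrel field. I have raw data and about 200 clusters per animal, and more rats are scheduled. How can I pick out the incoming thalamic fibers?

The natural first move is to keep whatever fires at its old rate after the injection. You could lose most of your fibers that way, since cortical muscimol can remove roughly four fifths of thalamocortical axon spiking. Look instead for units that are still ticking over where the cells around them have almost stopped.

Compute post-drug rate divided by baseline rate, drop units whose waveforms changed, and compare each with its cortical neighbors. Also average up to 50,000 raw spikes per cluster, including tiny ones labeled multiunit. With the display clipped near 5 µV, an axon should show a fast spike and then a slow peak, longer than 1 ms and wider than 10 channels.

Require both that shape and leftover firing, because an underdosed cortical cell also keeps spiking. Leave mismatches unlabeled.

These expectations come from mouse visual cortex, and reports vary between labs, so test them in your next rats. Finish with tetrodotoxin in VPM and see whether the candidates fall silent. Those that do will show you how much muscimol suppresses your fibers.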